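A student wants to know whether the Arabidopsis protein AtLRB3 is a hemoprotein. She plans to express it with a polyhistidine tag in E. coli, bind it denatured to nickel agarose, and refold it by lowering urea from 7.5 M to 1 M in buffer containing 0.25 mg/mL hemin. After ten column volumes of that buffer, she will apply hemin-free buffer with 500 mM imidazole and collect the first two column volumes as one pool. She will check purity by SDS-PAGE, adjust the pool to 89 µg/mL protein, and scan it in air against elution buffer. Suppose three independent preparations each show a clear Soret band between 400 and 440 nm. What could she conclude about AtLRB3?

A reproducible Soret band from a pure protein would ordinarily suggest bound heme. However, hemin absorbs in this region without any protein, so it matters how much could reach the cuvette.

Here a great deal could. The refolding buffer contains roughly 380 µM hemin, and there is no hemin-free wash before elution. The first two column volumes therefore include the hemin solution left in the column, plus any that imidazole releases from the resin. Protein at 89 µg/mL is only about 1–2 µM, assuming a mass of 50–90 kDa. Even after a further tenfold dilution, carried-over hemin would probably exceed it about tenfold. Imidazole also coordinates hemin, giving a convincing Soret band. The blank does not subtract this, SDS-PAGE does not reveal it, and every replicate repeats it.

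She cannot conclude whether AtLRB3 is a hemoprotein, because she would see the band either way. She should wash until the effluent has no Soret absorbance, remove imidazole by gel filtration, and look for stoichiometric heme co-eluting with AtLRB3, alongside protein-free and unrelated His-tagged protein controls.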